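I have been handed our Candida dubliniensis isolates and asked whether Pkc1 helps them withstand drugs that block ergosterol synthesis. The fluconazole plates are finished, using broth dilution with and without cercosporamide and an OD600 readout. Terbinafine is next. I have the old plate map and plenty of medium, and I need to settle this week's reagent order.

I should order staurosporine. In C. albicans, cercosporamide enhances fluconazole yet can miss Pkc1's role with terbinafine, and it reportedly shields hypersensitive mutants from that drug. A shared pathway therefore doesn't let me reuse the pairing. The evidence is narrow and my species differs, so I'll find my own dose, the highest leaving about 90% growth, and run terbinafine with and without it. If adding inhibitor improves growth at inhibitory terbinafine levels, I can't trust a negative. If it sensitizes the cells, I'll still need genetics, because staurosporine hits other kinases too.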